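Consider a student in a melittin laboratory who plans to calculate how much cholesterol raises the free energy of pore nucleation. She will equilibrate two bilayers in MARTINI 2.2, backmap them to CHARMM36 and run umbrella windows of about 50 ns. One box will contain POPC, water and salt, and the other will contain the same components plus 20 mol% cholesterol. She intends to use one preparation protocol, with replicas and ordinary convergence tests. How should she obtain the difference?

A backmapped free energy profile can retain any feature of its starting structures that relaxes more slowly than the windows run. Peptide conformation is one such feature. When melittin lines the pore, a kinked secondary structure assignment gives a nucleation free energy roughly 25 kJ/mol above that of a continuous helix in cholesterol-free POPC, although both profiles appear converged. Results on this point differ among laboratories, so those simulating melittin pores should check by computing both profiles.

The student's boxes, however, hold only lipids, water and salt. There is no peptide backbone to assign, and therefore no second assignment to compare. Her ordinary protocol is the right one, and it runs as follows.

1. Build both bilayers at similar size and equilibrate them at the same temperature and salt concentration, so that composition is the variable being tested.
2. Backmap each system, minimize its energy and equilibrate it atomistically until the area per lipid and the thickness are steady.
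3. Choose a reaction coordinate designed for pore nucleation, such as one that tracks a continuous polar chain across the membrane. Define it consistently for both bilayers.
4. Place umbrella windows from the intact membrane to the open pore, closely enough that neighboring histograms overlap.
5. Discard the equilibration period of each window and combine the remainder with the weighted histogram analysis method. Set each profile to zero at the intact membrane.
6. Compare early and late blocks of data, check for hysteresis between opening and closing, and extend any windows that drift. Use independent replicas to estimate uncertainty.
7. Subtract the POPC nucleation free energy from the value with cholesterol, using the same definition of an open pore. Combine the two independent standard errors as the square root of the sum of their squares.

She should go ahead with her single protocol and report that difference with its uncertainty.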